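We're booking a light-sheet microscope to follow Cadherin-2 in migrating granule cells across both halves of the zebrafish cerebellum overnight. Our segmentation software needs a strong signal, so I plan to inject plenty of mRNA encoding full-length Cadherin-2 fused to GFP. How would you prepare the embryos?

Start with a different construct, because overexpressing that mRNA severely deforms the hindbrain. So does the ectodomain-deleted form that retains its tail, which also keeps granule cells out of chains. Use Cadherin-2 lacking EC2–EC4, with the fluorescent protein replacing the tail, since neither alteration is established as sufficient by itself. Its mRNA leaves the hindbrain normal, bright cells migrate, and it still associates with tagged full-length cadherin in cell extracts. Film mosaic embryos first, at the brightness your software needs. Run the overnight session when bright cells depart, form chains and steer like non-expressing neighbors.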